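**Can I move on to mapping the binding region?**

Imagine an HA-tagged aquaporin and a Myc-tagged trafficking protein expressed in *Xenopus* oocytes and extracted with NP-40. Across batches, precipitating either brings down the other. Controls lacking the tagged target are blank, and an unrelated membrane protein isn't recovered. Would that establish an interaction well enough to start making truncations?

**Best answer**

Yes. The time to hesitate is when you're about to reject a partner because the reverse precipitation failed. Genuine subunits of the endoplasmic reticulum membrane protein complex in insect-stage *Trypanosoma brucei* often fail that way. Other labs' results are mixed, which is why you try both directions with your own proteins.

Your scenario includes exactly that test, and each protein retrieves the other with clean controls. There is no missing result to explain. Accept the interaction and start cloning your truncations.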